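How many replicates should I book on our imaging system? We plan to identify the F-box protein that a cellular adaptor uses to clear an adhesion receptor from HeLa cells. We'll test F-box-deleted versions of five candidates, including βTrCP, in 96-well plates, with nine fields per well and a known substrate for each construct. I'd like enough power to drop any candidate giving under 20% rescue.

Before counting wells, look at what gets a candidate dropped: a truncated competitor fails on your target after passing on someone else's. Such reagents can be selective in what they block. If that selectivity is reproducible, replication just narrows the error bars around a misleading zero.

Your βTrCP wells could therefore fall confidently below 20% even if the adaptor needs that ligase. With HIV-1 Vpu in 293-derived cells, this construct can protect one substrate while missing another dependent target, regardless of repeats or tested dose. The reason is unknown, as is whether your adaptor or the other four constructs share the problem.

Book a modest first pass, say three independent transfections, and label negatives unresolved. Add MLN4924 and dominant-negative Cullin1, since rescue by both implicates an SCF ligase, the family that includes βTrCP's complex.

Save your main booking for four lines: parental, a sequenced βTrCP1/βTrCP2 double knockout, and the two single add-backs, which may behave differently. Image each with empty vector, wild-type adaptor and, if available, a ligase-binding mutant, making twelve conditions per replicate. If βTrCP is needed, clearance should fade in the knockout and return with the relevant paralog. The gap between mutant and wild type should do likewise, unless the mutation also breaks another interaction.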